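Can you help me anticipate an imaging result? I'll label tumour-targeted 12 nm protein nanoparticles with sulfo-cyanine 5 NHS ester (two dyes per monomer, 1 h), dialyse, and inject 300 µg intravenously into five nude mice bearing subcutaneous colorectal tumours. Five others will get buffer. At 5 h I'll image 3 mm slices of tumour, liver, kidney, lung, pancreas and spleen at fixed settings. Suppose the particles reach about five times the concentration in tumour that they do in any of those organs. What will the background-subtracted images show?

Sulfo-cyanine 5 NHS ester forms stable amide bonds with protein amines, and dialysis removes the water-soluble unreacted dye. The label absorbs near 650 nm and emits near 670 nm, where tissue autofluorescence and haemoglobin absorption are much lower than in the green. With equal slice thickness and fixed, unsaturated settings, signal per unit area roughly follows the concentration of labelled material. The buffer mice supply the background for each tissue.

Labelling can alter where a particle goes, but your fivefold figure describes the labelled particles you inject, so any such effect is already included. The remaining question is whether optical differences between tissues could hide that enrichment. To erase it, another organ would have to return about five times as much light per particle as the tumour. That is implausible for far-red light in matched 3 mm slices. Dark, blood-rich organs such as liver and spleen will lose somewhat more light, which tends to increase the tumour's apparent lead. Dye-bearing breakdown products may add some kidney signal by 5 h, but a substantial share of the dose would have to be degraded and retained there to change the ranking.

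You should therefore see the tumour slices as clearly the brightest, with mean background-subtracted intensity roughly five times that of the other organs. The ratio will vary somewhat by tissue and by mouse. Liver, kidney, lung, pancreas and spleen should look faint on the same display scale, and the buffer tissues should sit near zero after subtraction. The tumour signal may be patchy, with well-perfused regions brighter than any necrotic centre.

Compare mean intensity per unit area, so that slice size does not affect the result, and calculate the tumour-to-organ ratios within each mouse before averaging the five.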